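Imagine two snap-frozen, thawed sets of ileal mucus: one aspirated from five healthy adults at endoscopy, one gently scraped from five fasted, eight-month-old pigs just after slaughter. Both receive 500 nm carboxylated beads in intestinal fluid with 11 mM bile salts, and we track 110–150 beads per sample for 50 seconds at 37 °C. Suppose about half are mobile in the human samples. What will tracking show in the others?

Your beads report whether they find openings wider than themselves and whether they stick. Both species build ileal mucus from a similar MUC2 network, and bile salts coat the beads and reduce adhesion in both. The freezing history is also shared.

The main concern is that scraping after slaughter collects deeper mucus, cells and DNA that aspiration leaves behind, tightening the mesh. To change the outcome, that material would have to close a large share of the open paths. Prompt, gentle scraping of fasted, nearly mature pigs makes this unlikely, and human mucus also contains shed cells and DNA.

A false resemblance could arise from beads moving in the added fluid. Without a mucus barrier, however, nearly all would be mobile, at roughly 1.3 µm²/s. A trapped population alongside slower diffusing beads would indicate that you are probing the gel.

You should therefore see roughly half the beads mobile in the pig samples too, with broadly similar diffusion rates and the remainder confined over the 50 seconds. Counting 110–150 beads alone gives a 95% margin of about nine percentage points per sample, and patchiness will add to that, so expect overlapping human and pig ranges.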